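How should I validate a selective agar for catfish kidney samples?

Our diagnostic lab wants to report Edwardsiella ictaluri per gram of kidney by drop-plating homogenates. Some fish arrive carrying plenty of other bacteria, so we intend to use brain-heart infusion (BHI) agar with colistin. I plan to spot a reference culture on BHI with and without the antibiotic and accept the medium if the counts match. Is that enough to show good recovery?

No, because both media could be failing together. E. ictaluri sometimes gives patches instead of individual colonies on ordinary BHI agar. Peroxide in the medium probably prevents isolated cells from growing, so matching counts may both be low.

Make your reference BHI with 100 U/mL bovine liver catalase, which brings back separate colonies, and put the same amount in every colistin plate. Dissolve the enzyme just before use, filter-sterilize it, and add it once the autoclaved agar is down to 45–50 °C. Store the plates in a dark refrigerator.

Drop the same tenfold series on both, incubate at 30 °C, and check through 48 hours that counts have settled. Recovery is CFU/mL on colistin-catalase agar divided by CFU/mL on catalase-only agar. Be suspicious of any series that goes directly from patchy to blank.

The catalase fix is a bench observation from a single strain, and it has not been established for tissue samples. Include plain BHI in your first run to see whether your isolates need it.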